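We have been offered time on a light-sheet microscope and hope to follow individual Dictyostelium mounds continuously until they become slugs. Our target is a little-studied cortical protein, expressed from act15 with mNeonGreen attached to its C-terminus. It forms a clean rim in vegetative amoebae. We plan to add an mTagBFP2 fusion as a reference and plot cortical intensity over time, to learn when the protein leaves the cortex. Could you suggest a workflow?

Sort out the tag before using your microscope time. In Dictyostelium, a protein that ends in mNeonGreen can look excellent in vegetative cells and then lose most of its fluorescence as slugs form. Degradation prompted by the free C-terminus is the suspected reason. Gentle light-sheet illumination will not prevent it, and the falling curve could look just like departure from the cortex.

1. Work out which end of your protein tolerates a tag, considering targeting signals and, if possible, complementation of a null mutant.

2. If the N-terminus is available, make the order mNeonGreen, linker, protein, stop. If the fluorophore must follow the protein, make protein, linker, Achilles, stop. A 488 nm sheet and GFP emission filter will serve for Achilles.

3. Choose mTurquoise2 for the reference if the instrument supports it, because mTagBFP2 can clump in slugs and distort a partner's distribution.

4. Consider coaA for more consistent expression through the tissue, but do not expect it to cure the fading.

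5. Run a pilot with both mNeonGreen orientations and the Achilles version, sharing one vector, promoter and set of acquisition settings. Not every lab sees this loss, and the benefit of reversal is established only for Lifeact, so your protein needs its own check.

6. Image vegetative cells and the front and rear of around ten slugs per version, at comparable depths. Use previously unilluminated samples to exclude bleaching. Remove background and calculate retention as median slug intensity over median vegetative intensity. If a version retains far less than Achilles, suspect its tag or tag position.

7. Survey entire slugs before adding any unlabeled cells, since a few surviving bright cells can mimic a good mosaic. Check for aggregates and confirm the distribution with an independent marker.

8. Record the time course with a version that passes. Plot the cortex-to-cytoplasm ratio alongside whole-cell intensity. Real relocation should lower the ratio while the cell remains clearly fluorescent.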